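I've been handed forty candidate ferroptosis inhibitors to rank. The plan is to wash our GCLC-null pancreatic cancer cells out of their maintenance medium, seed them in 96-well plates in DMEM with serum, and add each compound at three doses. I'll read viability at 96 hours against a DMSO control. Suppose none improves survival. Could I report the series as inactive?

This assay takes its mode of death from a pathway diagram, and measures only whether cells live. An inhibitor can score only if the process it blocks is what's killing them, so a mislabelled model makes good compounds look useless.

I'm assuming that no glutathione means no GPX4 activity. But GPX4 apparently can keep working, perhaps on other thiols, and these cells can die largely by apoptosis. I could discard forty effective inhibitors.

Published experience is mixed, so I'll check our line first. Over 96 hours, I'll follow viability and BODIPY C11 oxidation with no addition, 10 µM vitamin E or 20 µM Q-VD-OPh, beside a ferroptosis-positive control. My survival control will be fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol. That also suits the stocks, since glutathione alone can support four days but scarcely any colonies, and its ethyl ester may not refill the pool. If peroxides stay flat and Q-VD-OPh partly rescues while vitamin E doesn't, I'll rank the compounds in GPX4 knockouts withdrawn from vitamin E instead.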